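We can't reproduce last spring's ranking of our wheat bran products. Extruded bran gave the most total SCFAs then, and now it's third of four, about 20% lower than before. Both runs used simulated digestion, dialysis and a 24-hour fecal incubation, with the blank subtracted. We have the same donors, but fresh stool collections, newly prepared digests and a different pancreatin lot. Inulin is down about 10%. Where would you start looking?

I'd start with the new digests, particularly how much starch survived the new pancreatin. Inulin's 10% drop is ordinary for fresh stool collections and may explain half your loss, but a general decline wouldn't reorder the products. Extrusion makes bran starch easier to digest, so if last spring's digestion was incomplete, leftover starch or maltodextrins could have inflated that product's result. First check donor by donor that its original lead exceeded the variation, since closely spaced products swap places easily.

Dialysis is my next suspect. Extrusion solubilizes some arabinoxylan, which can be lost through a larger membrane cutoff or discarded with a supernatant, while less thorough dialysis leaves fermentable sugars behind. Acids from the digest can also survive dialysis, and subtracting the blank counts them as production. Compare cutoffs, water changes and recovered mass, and confirm that both runs were dosed on the same dry weight basis. Third is the inoculum, because the same donors can change in their ability to degrade bran while still handling inulin well. A shift driven by one donor would point that way. Also check whether the bran itself came from a new batch or was stored differently.

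The quickest way to separate these is to ferment retained spring digests beside the new ones, using the same slurry from each donor, in triplicate with inulin and blanks. Sample each bottle right after inoculation, and rank on its change from that baseline minus the blank's change. If the old digests reproduce the old ranking, the difference lies in the preparation or the bran. If both sets give the new ranking, look to the inoculum or incubation, unless starting acids account for the old lead. Measure starch and free glucose in the digests beforehand, and check final pH, since values below about 5.5 can compress differences.

If no spring material remains, digest the extruded bran and the current leader with both pancreatin lots, or at two amylase activities, including enzyme-only blanks. From then on, dose pancreatin by measured trypsin activity, check its amylase too, and keep a large reference bran digest frozen for every run. If the order still varies between collections, report those products as comparable.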